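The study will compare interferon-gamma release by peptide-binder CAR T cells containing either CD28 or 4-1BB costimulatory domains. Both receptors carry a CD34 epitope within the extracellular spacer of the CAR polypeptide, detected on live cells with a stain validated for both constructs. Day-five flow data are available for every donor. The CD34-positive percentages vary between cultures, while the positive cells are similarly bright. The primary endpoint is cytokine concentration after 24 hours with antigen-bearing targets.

Cultures will be normalized on their CD34-positive fractions. This practice can mislead when CD34 is a separate protein produced through a P2A sequence, because the marker may accumulate while one construct's CAR does not. In that arrangement, an unstainable receptor calls for an anti-CD3ζ blot before normalization. Here the epitope is part of the receptor, so the stain directly measures surface CAR, and the similar brightness indicates comparable display. No blot is planned.

Within each donor, untransduced cells will be added to the culture with the higher positive fraction until it matches the lower. The number to add equals the starting cell count multiplied by (higher fraction ÷ lower fraction − 1). Effector-to-target ratios will be calculated from CD34-positive counts, giving both arms the same numbers of receptor-bearing and total T cells.

Controls will comprise untransduced effectors, effectors alone, and antigen-negative targets. Replicate wells will be averaged, and log-transformed concentrations will be compared as donor-matched pairs. The result will be reported as the geometric mean ratio between designs, with a 95% confidence interval.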